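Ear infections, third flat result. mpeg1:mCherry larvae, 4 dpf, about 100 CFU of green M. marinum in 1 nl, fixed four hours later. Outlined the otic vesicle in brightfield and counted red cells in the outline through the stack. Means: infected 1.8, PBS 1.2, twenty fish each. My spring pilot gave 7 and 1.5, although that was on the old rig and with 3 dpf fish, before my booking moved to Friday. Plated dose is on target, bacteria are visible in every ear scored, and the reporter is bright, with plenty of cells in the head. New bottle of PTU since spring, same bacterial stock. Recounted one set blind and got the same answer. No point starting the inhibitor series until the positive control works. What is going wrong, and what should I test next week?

My best bet is the move from 3 to 4 dpf. By 4 dpf, macrophages enter the vesicle less readily and gather around it, so your outline can miss a good response. Your dose, reporter and PBS baseline all check out.

First, reopen your stacks and plot macrophage density against distance from the vesicle wall. An excess around infected ears would show that cells are arriving but staying outside. In that case, count a surrounding band too. There is no standard width, so end it where the infected and PBS curves meet, and fix it before testing inhibitors. Record inside and band counts separately, and compare their sum with PBS.

Next week, set up crosses a day apart so you have both ages on Friday (Tuesday's eggs will be 3 dpf and Monday's 4 dpf). Inject bacteria and PBS at each age using one suspension, with about 20 fish per group. Score both regions at 4 hours and, if possible, a second set at 8 hours, though waiting may not bring cells inside. Add infected and PBS groups at 3 dpf without PTU.

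- If inside counts rise only at 3 dpf, it is age, and spawning a day later fixes it without moving your booking. If the older fish respond once you include the band, you could stay at 4 dpf and use the sum.
- If neither age responds in either region, suspect delivery on the new rig. Plating confirms what leaves the needle, and visible bacteria don't prove the whole dose stayed in. Co-inject far-red dextran, look for leakage or rupture, and try lower pressure with the same dose in 0.5 nl.
- If only the fish without PTU respond, remake it at 0.003% from another lot. I think this is less likely.
- If delivery is clean and everything stays flat, grow a fresh culture to the pilot's growth phase and prepare it identically, since equal CFU doesn't guarantee an equal stimulus.

If the ear remains unreliable, hindbrain ventricle injection at about 30 hpf is well established for M. marinum recruitment. When you start the inhibitors, count any pretreatment backwards from the injection age so it doesn't push an inside-only count to 4 dpf again.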